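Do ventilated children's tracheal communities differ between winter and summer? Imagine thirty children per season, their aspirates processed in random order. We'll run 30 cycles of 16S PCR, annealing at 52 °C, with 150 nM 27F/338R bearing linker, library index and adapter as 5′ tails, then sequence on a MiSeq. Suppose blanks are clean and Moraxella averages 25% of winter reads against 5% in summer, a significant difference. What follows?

Your number starts as bacteria in tracheal secretions, so I would follow it from there. Suction leaves some organisms on the airway and tube, and extraction leaves some DNA in mucus or tough cells. Moraxella lyses readily, which may inflate its share, but random processing spreads those losses across both seasons. Clean blanks make reagent DNA an unlikely source.

In PCR, that DNA becomes amplicons, with some lost to chimeras or outcompeted by other templates. Here the index could matter, because a tail might fold or pair with sequence beside the priming site and favour certain taxa. But the linker separates it from the targeting bases, and such effects are usually modest. Moving from 5% to 25% requires roughly a sixfold change in Moraxella's odds against everything else, consistently aligned with season across sixty libraries. With indexes allocated along your random processing order, this would add scatter without a seasonal direction.

Clean-up and sequencing then discard molecules largely regardless of season, and the small fraction of reads assigned to the wrong index would tend to blur the difference. Finally, counts become proportions, which leaves total load behind. Moraxella's share could rise because it grew or because other organisms declined, and either is a real compositional change.

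You can conclude that these children's tracheal communities differ by season, with Moraxella relatively more abundant in winter. Absolute abundance would need a load measurement such as qPCR, and the cause remains open, including winter viral infections and different reasons for admission.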